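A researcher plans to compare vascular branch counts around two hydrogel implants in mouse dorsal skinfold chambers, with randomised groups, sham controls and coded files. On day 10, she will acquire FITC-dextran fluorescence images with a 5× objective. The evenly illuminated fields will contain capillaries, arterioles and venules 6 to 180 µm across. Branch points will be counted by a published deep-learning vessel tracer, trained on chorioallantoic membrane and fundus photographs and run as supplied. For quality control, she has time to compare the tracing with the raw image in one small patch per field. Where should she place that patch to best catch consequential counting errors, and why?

The patch should go where the tracer could make errors large enough to distort a field's branch count, so begin by comparing these images with its training material. Fundus and chorioallantoic membrane photographs generally show dark vessels on a lighter background, mostly as fairly narrow lines. FITC-dextran gives bright vessels on a dark background, here spanning a thirtyfold range of widths.

Field edges would be a natural choice if shading were present, but illumination is even. The implant margin could have haze from dextran leakage, although that mainly obscures vessels and makes the raw image an uncertain reference too. The finest capillaries are the obvious candidate, since they supply many branches and are only a few pixels across at 5×. Some will be missed, but they are at least line-shaped, and a faint network makes it hard to distinguish a systematic fault from ordinary detection limits.

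The largest vessels present a more serious possibility. A 180 µm venule may span over a hundred pixels and appear as a broad bright band. A model seeking narrow dark lines may ignore its lumen and follow the dark flanks on either side, or trace streaks of red cells within it. After skeletonisation, one unbranched vessel can become parallel tracks joined by rungs, each adding false junctions. If one hydrogel dilates or enlarges venules more, it could appear to induce more branching. Randomisation, shams and coded files would not remove that bias.

She should therefore place the patch across the widest vessel in each field, including both walls and a strip of neighbouring capillaries. The test is whether a single centreline follows the bright lumen and branches only at real side vessels. The adjoining strip will also show whether the tracer follows dark gaps instead of capillaries. Failure is a risk rather than a certainty, but this position is very likely to reveal it, and repeated doubled or laddered traces would make the counts unusable as supplied.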